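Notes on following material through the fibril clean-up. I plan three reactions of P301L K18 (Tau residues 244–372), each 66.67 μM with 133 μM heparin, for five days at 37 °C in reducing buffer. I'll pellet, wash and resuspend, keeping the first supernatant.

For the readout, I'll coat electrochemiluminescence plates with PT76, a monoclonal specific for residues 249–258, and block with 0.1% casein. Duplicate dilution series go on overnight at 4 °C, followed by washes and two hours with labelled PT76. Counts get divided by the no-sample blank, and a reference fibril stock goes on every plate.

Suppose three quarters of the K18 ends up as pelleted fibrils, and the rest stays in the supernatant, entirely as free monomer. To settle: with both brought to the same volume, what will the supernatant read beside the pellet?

Let's draw the sandwich, with PT76 on the plate, K18 in the middle and labelled PT76 on top. An ordinary sandwich assay measures a soluble protein using two different epitopes. With the same antibody on both sides, we need at least two accessible copies of one epitope on each particle. A fibril has many. A monomer has one, and once that is captured, the detector has nothing to bind.

Could K18 break that rule because it is built from repeats? Residues 249–258 lie in the first repeat, and the corresponding stretches elsewhere are related but different. We would need a second site that binds tightly enough to survive washing, which goes against the stated specificity.

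Could monomers become linked on the plate, given the leftover heparin? We have stipulated free monomer at the start, and material that stayed unassembled for five days at 37 °C is unlikely to assemble much when diluted overnight at 4 °C. Traces of bridged or disulfide-linked protein might lift the most concentrated wells slightly, but should come nowhere near a fibril signal.

We also need the fibrils to expose the epitope. The ordered core of heparin-induced four-repeat Tau fibrils mainly involves the second and third repeats, so this stretch should be largely accessible. Even partial exposure leaves many sites per fibril.

We therefore expect the supernatant to read at or near the blank, with a ratio of about 1, while the pellet reads far above it and falls with dilution once below saturation. The supernatant holds a third as much K18 as the pellet, about 17 versus 50 μM at the original volume, but it will not give a third of the signal. To follow that monomer for a mass balance, we would use SDS-PAGE against K18 standards or a sandwich with two different epitopes.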